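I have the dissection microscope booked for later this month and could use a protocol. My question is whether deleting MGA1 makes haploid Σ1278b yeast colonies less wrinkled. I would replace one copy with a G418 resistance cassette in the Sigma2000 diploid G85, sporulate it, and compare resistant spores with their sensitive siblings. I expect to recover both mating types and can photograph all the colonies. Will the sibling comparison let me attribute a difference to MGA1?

Yes, it will. Sibling comparisons need extra care when the diploid is the Heitman strain MLY61a/α. About half its spores inherit a premature stop in RIM15, and in haploids of that lineage RIM15 loss deepens the otherwise slight smoothing caused by an MGA1 deletion. Your diploid is G85, which has no such stop to pass on, so use the usual procedure.

1. Transform G85 and select on 200 mg/L G418. Confirm both cassette junctions by PCR, along with the remaining normal copy of MGA1.

2. Sporulate the confirmed diploid and dissect tetrads on rich medium. Work from those with four surviving spores, so that you can follow segregation.

3. Replica plate onto G418. Each tetrad should give two resistant spores, which carry the deletion, and two sensitive spores, which are your controls.

4. Determine mating types with tester strains. Choose several deletion and control spores of each type, drawing on different tetrads. Mating type can itself influence colony appearance, so it should be the same on both sides of a comparison.

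5. Grow the chosen strains under identical conditions without the drug. Adjust them to equal density and spot equal volumes, evenly spaced, on yeast extract and peptone agar with 0.5% glucose. Put deletions and controls on every plate.

6. Incubate the plates together and photograph them on day six under fixed lighting. Have the images graded with the strain names hidden.

7. Average the repeated spots for each spore, and treat the spore as the replicate. Within each mating type, subtract the mean deletion score from the mean control score.

Report those two differences, with their uncertainty, as the effect of deleting MGA1 in haploids from G85.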